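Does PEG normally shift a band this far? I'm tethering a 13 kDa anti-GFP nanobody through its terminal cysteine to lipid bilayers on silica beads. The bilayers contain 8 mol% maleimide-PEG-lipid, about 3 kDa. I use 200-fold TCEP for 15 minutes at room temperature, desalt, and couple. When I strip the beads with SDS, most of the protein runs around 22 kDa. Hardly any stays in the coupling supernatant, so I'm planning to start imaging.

PEG can distort migration, but test the chemistry before accepting that explanation. Divide your shift by the lipid mass: (22 − 13) / 3 is three lipids, whereas one tether should put you around 16 kDa.

Three is also how many thiols you get if the nanobody's internal disulfide opens. Although it is buried, your TCEP treatment may be enough to reach it, and a bilayer on a bead offers plenty of neighboring maleimides, just as a liposome does. Your supernatant would be empty with either one tether or three.

Keep the TCEP excess, but try 5 minutes at room temperature or 15 on ice, followed immediately by a spin column. Make the bilayers with 4 mol% maleimide-PEG-lipid and 4 mol% methoxy-PEG-lipid. Going down to 1–2% maleimide can leave much of your protein uncoupled.

Quench with cysteine, then run bead extracts, supernatants and free nanobody together. Include your current reduction on the new beads. If milder reduction moves the product toward 16 kDa, over-reduction is the likely explanation.

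These starting values rest on limited gel evidence, so check GFP capture too, and use mass spectrometry if you need the exact count.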